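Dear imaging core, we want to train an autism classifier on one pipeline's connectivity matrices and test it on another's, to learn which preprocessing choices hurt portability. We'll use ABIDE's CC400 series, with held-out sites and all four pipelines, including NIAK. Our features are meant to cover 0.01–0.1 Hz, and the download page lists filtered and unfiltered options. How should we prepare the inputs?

Your inputs will arrive with their processing asserted by someone else. If an assertion is false for one source, a model moved between sources meets a change that nobody listed, and its failures are put down to the listed ones.

Selecting "filtered" would do that here. For an unknown reason, NIAK's files under that option equal its unfiltered files, while the other three pipelines are band-passed. Any accuracy lost through this could be wrongly blamed on motion correction or registration.

Download both options for every pipeline. Calculate each subject's maximum absolute difference to expose duplicates, then check spectra above 0.1 Hz, using each site's repetition time. Build your features by applying the same 0.01–0.1 Hz filter to all the unfiltered series. Finally, compare the transfer penalty with that from the supplied "filtered" files, and pursue other preprocessing choices only for the penalty still present.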